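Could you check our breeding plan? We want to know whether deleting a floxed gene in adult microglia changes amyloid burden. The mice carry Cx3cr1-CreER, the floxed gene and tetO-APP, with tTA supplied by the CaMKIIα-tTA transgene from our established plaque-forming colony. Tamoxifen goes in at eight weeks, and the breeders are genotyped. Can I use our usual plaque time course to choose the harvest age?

Yes, you can. Unexpected silence is a concern when Cre must unlock a tTA converter in an untested combination, where even a strong-promoter line such as ztTA can fail. Your tTA comes directly from the CaMKIIα transgene, in a pairing that already produces plaques. CreER only deletes the microglial gene, so there is no converter to choose or validate.

Pick an age when plaque burden is normally still rising, and size the groups from your colony's variability. Compare tamoxifen-treated CreER littermates with and without the floxed alleles, and confirm deletion as usual.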